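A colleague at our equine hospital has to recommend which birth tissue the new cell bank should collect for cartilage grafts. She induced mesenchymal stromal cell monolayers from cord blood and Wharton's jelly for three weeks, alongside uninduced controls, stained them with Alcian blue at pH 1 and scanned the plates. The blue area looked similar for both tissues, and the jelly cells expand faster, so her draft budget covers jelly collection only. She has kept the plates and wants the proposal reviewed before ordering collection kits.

The order should wait until she has checked where the blue lies. Cells that make little cartilage in 3D can stain about as strongly as good ones, with the dye inside their bodies. A graft needs deposited matrix, and a scan adds the two together. Dividing by cell number cannot separate them. Neither can subtracting controls, because cellular staining can itself appear with induction. Faster growth is no evidence of cartilage formation either.

I recommend rereading the plates as follows.

1. Code the wells and photograph them with 10× and 20× objectives, pairing brightfield with phase contrast. Do not extract the dye first.
2. Label each field unstained, intracellular, extracellular or mixed. Intracellular blue follows cell outlines and leaves clear gaps, whereas matrix runs between and beyond cells. Leave dense clumps unresolved unless their edges show matrix.
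3. Pass only lines whose extracellular stain reproducibly exceeds that of their controls. Blue cells alone fail, however dark they are.
4. Rank passing lines by the fraction of induced fields with blue matrix minus the control fraction. Treat differences within replicate scatter as ties.
5. Tabulate by tissue, favouring cord blood among tied lines. Keep any jelly line that deposits matrix under consideration.
6. If cells remain, compare COL2A1 and SOX9 against one shared calibrator, since a poor line can show a large fold induction from a tiny baseline.
7. Grow the selected lines in 3D for 28 days. Confirm with safranin O and type II collagen protein, and check for type I collagen and mineralisation.

The evidence for reading stain location is qualitative and entangled with tissue of origin, and the score is unvalidated. Including one rejected line in the 3D run would help her check the screen. The budget should then follow whichever tissue reliably supplies lines that build matrix.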